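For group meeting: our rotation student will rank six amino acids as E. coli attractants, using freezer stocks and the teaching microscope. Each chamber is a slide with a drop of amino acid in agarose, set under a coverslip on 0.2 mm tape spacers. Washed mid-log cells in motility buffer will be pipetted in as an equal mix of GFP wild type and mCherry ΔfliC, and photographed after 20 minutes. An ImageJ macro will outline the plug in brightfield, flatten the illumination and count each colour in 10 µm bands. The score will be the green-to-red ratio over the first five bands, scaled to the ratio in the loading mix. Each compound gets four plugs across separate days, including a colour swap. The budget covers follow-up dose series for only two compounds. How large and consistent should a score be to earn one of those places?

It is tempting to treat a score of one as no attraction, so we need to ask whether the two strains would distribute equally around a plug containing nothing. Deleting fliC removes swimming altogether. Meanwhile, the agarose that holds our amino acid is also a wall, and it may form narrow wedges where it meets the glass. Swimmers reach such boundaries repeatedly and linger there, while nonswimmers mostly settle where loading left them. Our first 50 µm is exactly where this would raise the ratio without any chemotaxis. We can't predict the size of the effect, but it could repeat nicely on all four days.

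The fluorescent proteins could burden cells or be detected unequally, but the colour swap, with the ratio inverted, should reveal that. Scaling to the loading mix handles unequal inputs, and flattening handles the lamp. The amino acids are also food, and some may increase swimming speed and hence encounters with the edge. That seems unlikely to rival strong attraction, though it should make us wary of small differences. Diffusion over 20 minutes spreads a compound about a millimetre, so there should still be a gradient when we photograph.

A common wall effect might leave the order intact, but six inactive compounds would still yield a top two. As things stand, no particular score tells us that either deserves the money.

Any reference also has to be present where we measure, so we need to know how many ΔfliC cells those five bands will actually hold. A well-mixed suspension suggests plenty, and it took an experiment to indicate otherwise. Non-swimmers loaded around a set plug can leave a nearly empty strip beside it, perhaps because a stagnant film is never displaced. Support for this is thin and no standard width is known, but it could inflate our score without limit. The student can check by loading ΔfliC around plain agarose and counting outward from the gel edge.

We should base the ranking on swimmers only. For each plug, we will express wild-type density near the edge relative to its distant plateau, then compare it with wild type around that day's buffer-only plug, which also accounts for lingering at the wall. A compound must beat the blank on all four days, by an average margin exceeding the blanks' range. Up to two qualifiers, taken from the top, get the dose series.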